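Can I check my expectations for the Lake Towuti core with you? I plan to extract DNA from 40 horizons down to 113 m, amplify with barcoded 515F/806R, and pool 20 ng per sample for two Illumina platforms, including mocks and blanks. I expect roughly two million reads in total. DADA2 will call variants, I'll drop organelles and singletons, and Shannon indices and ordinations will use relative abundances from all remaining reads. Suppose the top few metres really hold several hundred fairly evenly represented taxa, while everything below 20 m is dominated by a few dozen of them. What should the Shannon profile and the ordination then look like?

Two million reads across 40 horizons gives roughly 50,000 each, or a few tens of thousands after controls and filtering. Unequal depth could make better-sequenced samples look more diverse or distinct, since proportions do not restore missed taxa. However, even 5,000 reads would sample each of 500 evenly represented taxa about ten times. Shannon and Bray–Curtis depend little on the rare tail, so libraries would have to fall to roughly a thousand reads or fewer for serious distortion. Equal-mass pooling makes that unlikely outside obvious failures, and dropping singletons changes little.

Reagent contamination could also add taxa to deep, low-biomass extracts. To erase the contrast, diverse contaminants would have to supply a large share of the deep reads, which comparison with the blanks should reveal. A few percent would raise Shannon only slightly.

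The profile should therefore fall from roughly 5 to 6 in the top few metres to roughly 3 to 4 below 20 m, using natural logarithms. For reference, 400 equally abundant taxa give 6.0 and 30 give 3.4. It should then stay low, although the supposition does not fix whether the intervening decline is gradual or abrupt. A Bray–Curtis ordination should separate shallow from deep horizons along its first axis, with any transitional samples between them. That separation holds even though the deep taxa are a subset of the shallow ones, because their proportions differ greatly. The deep horizons will cluster tightly insofar as the same taxa dominate in similar proportions.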